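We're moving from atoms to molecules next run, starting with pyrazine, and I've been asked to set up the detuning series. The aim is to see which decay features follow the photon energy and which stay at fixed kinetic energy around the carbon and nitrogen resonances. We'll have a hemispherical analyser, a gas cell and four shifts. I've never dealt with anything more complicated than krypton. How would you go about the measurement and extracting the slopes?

I would spend one shift on setup and ion yield spectra, one on each edge, and keep the last for repeats. Locate the first resonances, near 285 and 399 eV, then choose seven to nine energies across each, about 0.15 to 0.2 eV apart, plus points 0.5 and 1 eV below the onset and a reference 5 eV below. Pyrazine normally gives enough vapour at room temperature.

Aim for 50 to 100 meV each for photon bandwidth and analyser resolution, at the magic angle if available. Keep settings and pressure fixed, record photodiode flux, and mix in a little krypton for calibration. Shuffle the energy order and repeat one point regularly so that drift cannot mimic dispersion.

Plot each band's kinetic energy centroid against calibrated photon energy and fit a weighted straight line. A slope of one means constant binding energy, and zero means fixed kinetic energy. Fit below and across the resonance separately, and inspect a two-dimensional intensity map first, especially where bands overlap.

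The main difference from krypton is vibration. Envelopes change with detuning, so a band can stay at nearly fixed kinetic energy while every line within it disperses. A flat slope therefore does not by itself prove dissociation, and even a sharp band origin can become unidentifiable on resonance. If the krypton lines are unusable, calibrate on the valence band whose shape changes least, checked at each edge, giving its main peak the binding energy it has off resonance. This forces that peak's slope to one, so if no band keeps its shape, use your off-resonance references instead.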